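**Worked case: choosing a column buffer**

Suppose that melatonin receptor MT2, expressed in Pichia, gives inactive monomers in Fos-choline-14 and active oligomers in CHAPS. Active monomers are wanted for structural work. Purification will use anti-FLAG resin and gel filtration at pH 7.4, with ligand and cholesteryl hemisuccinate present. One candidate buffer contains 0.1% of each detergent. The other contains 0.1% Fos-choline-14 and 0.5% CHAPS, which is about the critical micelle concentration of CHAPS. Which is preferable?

The second option treats a helper as though it had to work unassisted. When two solubilising agents share a solution, one can provide the micelles for both. Raising the gentler agent to its usual solo concentration may simply restore its solo weakness, which is probably a failure to dissolve lipid-protein complexes completely.

Here that weakness is oligomer formation in CHAPS. The related receptor MT1 gives oligomers or aggregates at a fivefold excess, although it is unclear whether the ratio or the absolute concentration is responsible. The same should be suspected for MT2. Good binding could then conceal the loss of the monomers that the project needs.

Choose the first buffer. For MT1, 0.1% CHAPS protects binding without forming micelles of its own, provided that it is used as an additive, and Fos-choline-14 should match or exceed it by weight. Begin by extracting with 0.25% Fos-choline-14 and 0.1% CHAPS, then use 0.1% of each on both columns. Test the monomer fractions for binding and confirm their size by negative-stain electron microscopy. If MT2 needs adjustment, fix Fos-choline-14 and find the lowest CHAPS concentration that keeps those fractions active.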